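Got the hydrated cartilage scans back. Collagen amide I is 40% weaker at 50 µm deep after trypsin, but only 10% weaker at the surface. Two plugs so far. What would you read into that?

I wouldn't read it as collagen loss yet. Trypsin mainly removes proteoglycan and largely spares intact fibrillar collagen, and a loss that grows with depth looks optical. These are the possibilities, likeliest first:

1. The digested tissue scatters more, so less light returns from 50 µm. All bands, including water, would fall together, and normalising should remove most of the effect.
2. The tissue has swollen or its surface has shifted, changing the collagen concentration or the zone you sample. Look for a lower collagen to water ratio, and check plug thickness and surface position.
3. You've lost some noncollagenous protein, which also contributes to amide I, or disturbed the fibril orientation. Amide I would then change relative to the collagen bands near 855 and 938 cm⁻¹, though it's unlikely to explain 40% alone.

Start with the spectra you have. Divide amide I by the water OH stretch near 3400 cm⁻¹ if you recorded it, remembering that water also contributes near 1640. Check that the sulphate band near 1063 has fallen relative to collagen, confirming digestion.

The cleanest test is to halve a plug and scan across the cut face at a constant shallow focus, so every zone has the same optical path. Keep it in PBS with the polarisation fixed, and compare with controls incubated in buffer alone, ideally four or five pairs. If the deficit survives, assay the bath for hydroxyproline.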